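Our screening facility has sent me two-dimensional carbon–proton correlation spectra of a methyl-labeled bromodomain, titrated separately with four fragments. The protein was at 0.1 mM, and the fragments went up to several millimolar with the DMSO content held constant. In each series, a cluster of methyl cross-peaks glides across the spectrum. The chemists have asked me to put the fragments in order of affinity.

These gliding cross-peaks indicate fast exchange, so each methyl provides its own binding curve. Quoting one per fragment is tempting, but another methyl might give another order. A plain average would let barely moving peaks pull the answer around.

I'll begin with diagnostic fits of every resolved methyl to Δδ = Δδmax·[S − √(S² − 4PL)]/(2P), where P is total protein, L is total fragment and S = P + L + Kd. Plotting log Kd against the largest observed movement should show whether the extremes belong to weak responders. I also need curvature, since I can't rank a fragment that gives only straight lines.

Where the large, saturating responses agree, I'll fit a common Kd with a separate amplitude for each methyl, an approach with good support in proteins. The chemists will get that number and the methyl-by-methyl spread. Where such responses conflict, they'll get separate apparent values while I check for artifacts or multiple occupancy.

Then I'll rank about 10,000 bootstrap draws and repeat without each methyl in turn. Any order that hinges on one methyl gets flagged, and I'll want an independent binding assay before synthesis starts.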